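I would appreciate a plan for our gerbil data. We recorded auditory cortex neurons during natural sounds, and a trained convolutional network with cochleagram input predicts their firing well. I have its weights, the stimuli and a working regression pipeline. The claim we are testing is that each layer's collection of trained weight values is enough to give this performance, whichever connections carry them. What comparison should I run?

Most people would begin by shuffling the weights within each layer, and here that is the right choice. Shuffling misleads when it stands in for a network that was never trained, because any stimulus information it destroys is then counted as a benefit of learning. Your claim concerns whether the trained values suffice regardless of their placement. A shuffle preserves those values and changes their placement, so any resulting loss is part of what you want to measure.

1. Fix the training, validation and test sounds, along with the neurons, lags and scoring rule. Decide how small a drop would count as equivalent performance.

2. Copy the trained network and randomly permute the entries within each weight tensor. Keep the cochleagram preprocessing unchanged. Treat biases and normalization consistently across copies, and state what you did with them.

3. Confirm that each tensor's sorted values are identical before and after permutation. Make several independently shuffled copies so that one unlucky arrangement cannot decide the answer.

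4. Extract activations and fit a new regression for every layer of every copy, tuning regularization on validation sounds. The original regression coefficients no longer apply to these features.

5. Fit the same regression to the cochleagram input and to a log-mel spectrogram, so readers can see what simple acoustic features achieve.

6. On the test sounds, calculate the intact score minus the mean shuffled score for each layer. Report its uncertainty and the spread across permutations.

If the difference is confidently within your chosen margin, the weight values are sufficient for prediction on these sounds. If shuffling causes a clearly larger drop, their arrangement matters and the claim fails. That conclusion holds even if the shuffled units saturate, since the claim says that placement should make no difference. Describe the result as the effect of rearranging the trained weights.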